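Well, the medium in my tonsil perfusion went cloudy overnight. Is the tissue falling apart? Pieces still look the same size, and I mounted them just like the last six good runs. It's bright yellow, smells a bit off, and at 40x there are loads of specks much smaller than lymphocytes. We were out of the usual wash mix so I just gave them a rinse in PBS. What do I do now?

This is almost certainly bacterial contamination rather than tissue breakdown. Overnight clouding, acidic medium, an odor and tiny specks all fit. Tonsils carry plenty of bacteria, so the PBS rinse is the likeliest cause if your usual wash contains antibiotics. Contaminated PBS, medium or tubing comes next.

1. Stop the run and keep the circuit closed. Don't try to rescue it, because bacterial products will have altered the immune readouts even if antibiotics clear the medium.
2. If you want confirmation, take a sample in the biosafety cabinet for a Gram stain. Rods or cocci mean bacteria, while larger budding ovals mean yeast.
3. Treat the liquid with a final 10% dilution of household bleach for 30 minutes, or follow your local procedure, and discard the tissue and tubing as biohazard waste. Clean and sterilize reusable parts, keeping bleach out of the autoclave.
4. Disinfect the pump, shelf and water pan. Discard cultures sharing the reservoir, and watch neighboring ones for a few days.
5. Incubate medium alone and medium with some of that PBS, and run medium through the rebuilt circuit, all without antibiotics for 48 to 72 hours. If everything stays clear, the tissue was the likely source.
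6. Remake your usual wash before the next tonsil. A reasonable substitute is medium with 200 U/mL penicillin, 200 µg/mL streptomycin, 50 µg/mL gentamicin and 0.25 µg/mL amphotericin B. Trim damaged tissue, soak for 30 to 60 minutes at 4°C, and rinse three times, switching to clean instruments afterward.

Next run, keep antibiotics in the perfusate and put a few pieces in a static well. If only the circuit clouds, suspect the hardware, and if both do, suspect the tissue or medium. Should it recur despite proper washing, ask microbiology for identification and sensitivities. Freezing single-use antibiotic aliquots will keep you from being caught short again.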